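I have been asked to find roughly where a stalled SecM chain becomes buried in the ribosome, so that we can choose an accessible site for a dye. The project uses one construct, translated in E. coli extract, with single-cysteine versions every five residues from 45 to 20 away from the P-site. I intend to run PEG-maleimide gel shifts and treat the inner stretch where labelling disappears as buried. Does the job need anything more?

I would worry if I were ranking different constructs, since their exposed cysteines plateau at different levels, and an extended chain can label more weakly than a compact one. But all my samples come from one construct. Anything that lowers its labelling throughout would lower the whole profile, and could not create a step partway along it. A sharp fall that persists towards the P-site therefore means burial. I will read the shifted fractions directly, mark that fall, and put the dye at a well-labelled position outside it.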